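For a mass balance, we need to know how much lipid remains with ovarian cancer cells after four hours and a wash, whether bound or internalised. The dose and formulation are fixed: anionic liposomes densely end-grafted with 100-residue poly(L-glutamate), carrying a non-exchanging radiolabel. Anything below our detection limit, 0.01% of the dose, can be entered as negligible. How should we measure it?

Separating surface binding from uptake is normally the difficulty, but you want their sum.

A tightly grafted coat does bring shielding to mind, since upright, hydrated chains probably hinder contact with cells. In one ovarian line, your type of coating gives roughly tenfold less association than bare liposomes, while the same polymer adsorbed over a polycation gives tenfold more. That misleads anyone who predicts one format's behaviour from another's. You are measuring the actual formulation at its actual dose, so any shielding belongs in the answer, and even an undetectable amount is usable.

Use ordinary scintillation counting. Collect the medium and washes, dissolve the cells, and count each fraction alongside a sample of the dose and a cell-free well. Correct for background and quenching, then convert counts to lipid using the specific activity.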